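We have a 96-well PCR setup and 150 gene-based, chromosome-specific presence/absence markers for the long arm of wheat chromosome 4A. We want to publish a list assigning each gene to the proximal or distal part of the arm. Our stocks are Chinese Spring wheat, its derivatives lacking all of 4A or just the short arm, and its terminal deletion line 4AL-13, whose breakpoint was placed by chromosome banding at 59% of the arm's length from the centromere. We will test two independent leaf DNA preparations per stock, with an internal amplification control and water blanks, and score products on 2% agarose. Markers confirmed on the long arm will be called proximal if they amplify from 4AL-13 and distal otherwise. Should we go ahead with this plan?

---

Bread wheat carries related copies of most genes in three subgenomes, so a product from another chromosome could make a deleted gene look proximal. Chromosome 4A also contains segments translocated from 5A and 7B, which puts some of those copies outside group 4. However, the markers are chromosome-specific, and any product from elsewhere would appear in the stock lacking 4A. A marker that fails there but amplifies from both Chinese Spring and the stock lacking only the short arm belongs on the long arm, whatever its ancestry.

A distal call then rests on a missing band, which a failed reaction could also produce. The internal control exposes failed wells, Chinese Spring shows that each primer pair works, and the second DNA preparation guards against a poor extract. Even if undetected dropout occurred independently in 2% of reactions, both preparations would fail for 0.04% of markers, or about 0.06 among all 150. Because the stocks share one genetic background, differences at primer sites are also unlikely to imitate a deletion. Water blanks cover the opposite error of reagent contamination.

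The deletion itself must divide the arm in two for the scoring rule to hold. If any material from near the tip survived, its genes would be scored as proximal. What excludes that here? Only the label "terminal", which rests on a stained chromosome viewed at far lower resolution than PCR provides. The other stocks establish which arm a marker belongs to, but none independently tests its position along that arm.

This makes a hidden fragment possible without showing that one exists. The remaining fact comes from limited experimental evidence rather than deduction: 4AL-13 keeps a small piece of the far distal arm. Markers on it amplify reproducibly from this line while being absent from lines with supposedly smaller deletions, a pattern that simple terminal losses cannot produce.

The scoring rule should change before you proceed. Run the markers on at least two additional lines with more distal breaks, including one just past this boundary, and accept a proximal assignment only if these and 4AL-13 are all positive. Resolve conflicts against the reference genome. Most original calls would probably stand, but the uncorrected list is likely to misplace some genes badly.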